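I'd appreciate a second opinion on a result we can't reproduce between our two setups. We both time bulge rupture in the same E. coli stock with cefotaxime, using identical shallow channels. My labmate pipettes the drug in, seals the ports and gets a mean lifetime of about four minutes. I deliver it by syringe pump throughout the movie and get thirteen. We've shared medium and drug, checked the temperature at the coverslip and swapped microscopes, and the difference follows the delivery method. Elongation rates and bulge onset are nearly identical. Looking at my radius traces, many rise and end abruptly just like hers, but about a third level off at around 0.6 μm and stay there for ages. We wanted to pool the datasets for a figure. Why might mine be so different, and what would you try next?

My best bet is that flow detaches some of your bulges, so don't pool yet. If two thirds of yours last four minutes, the rest need only average about 31 to give thirteen. Matching elongation and onset argue against a dosing difference.

I'd consider these causes in order:

1. Even gentle flow can detach bulges. Growth raises membrane tension until a bulge bursts, so a detached one, no longer growing, can persist whatever happens to its cell. A plateau alone doesn't prove this, so look for a gap or independent movement as each trace levels off.
2. Flow may press bulges against a surface that supports them. Compare their 1.2 μm diameter with your channel clearance. Deeper channels should then remove the plateau.
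3. Perfusion may help damaged cells survive by replenishing oxygen and removing waste. If so, the plateau should persist in deeper channels and depend on medium exchange.
4. Some stalled bulges may already have leaked. Check for lost phase contrast or cytoplasmic GFP, and score that as rupture.

After rechecking your movies, pump the drug in as usual, then stop and seal before bulging begins. Run it alongside continuous flow and her method, ideally on three days. If stopping gives four minutes, ongoing flow is responsible, and you can vary channel depth next if stalled bulges stay attached. If it stays at thirteen, try pipetting medium that has passed through your syringe and tubing to check for leachates.

For the figure, show separate survival curves and the fractions that plateau and detach, censoring bulges that wash away or outlast the movie. Score detachment as a competing outcome, following bulge and cell body separately. Show lifetimes with and without detached bulges, since including them inflates survival, while dropping them selectively removes long-lived bulges, which have more time to detach.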